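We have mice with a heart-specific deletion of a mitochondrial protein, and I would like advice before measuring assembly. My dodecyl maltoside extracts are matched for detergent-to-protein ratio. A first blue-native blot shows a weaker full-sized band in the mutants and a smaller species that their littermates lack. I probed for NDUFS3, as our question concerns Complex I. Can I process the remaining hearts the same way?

Blue-native PAGE is the standard approach, and its weakness is that Coomassie can split ATP synthase into F1 and Fo, imitating an assembly defect. That enzyme calls for high-resolution clear-native gels. You are measuring Complex I, however, for which blue-native immunoblotting is suitable and may give better resolution, so carry on. Keep your detergent ratio matched, run mutants beside littermates, and compare full-sized NDUFS3 signal as a fraction of each lane's total. Treat the values as semi-quantitative, and read a reproducible smaller band as a Complex I subassembly.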